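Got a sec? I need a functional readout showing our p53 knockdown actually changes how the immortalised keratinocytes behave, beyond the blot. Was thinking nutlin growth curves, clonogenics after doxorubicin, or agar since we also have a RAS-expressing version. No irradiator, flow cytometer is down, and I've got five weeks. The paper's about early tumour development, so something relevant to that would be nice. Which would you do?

I'd do the nutlin growth curves. They test p53 function most directly, need no special equipment, and leave time for three independent repeats.

Seed about 20,000 control or knockdown cells per well in twelve-well plates. The next day, add DMSO or 2.5, 5 or 10 µM nutlin-3, then count on days 0, 2, 4 and 6, refreshing the drug every two days. Controls should stall while knockdowns keep growing. Take a 24-hour lysate for p21 too.

First check how the line was immortalised. HaCaT cells have mutant p53, and E6 or large T suppresses it, so nutlin may show little difference in those backgrounds.

For the early tumour angle, add a competition experiment if either line is fluorescent. Mix 10% knockdown cells with controls and image for two weeks with and without low-dose nutlin. Their expansion under p53 activation would echo that of p53-mutant clones in sun-exposed skin.

Doxorubicin clonogenics are better if your claim concerns DNA damage, but need a dose pilot, and p53 loss can shift survival either way. Agar takes three to four weeks and could be negative despite a good knockdown. If the RAS cells already carry control and p53 hairpins, plate them this week as a bonus, at 10,000 per well in six-well plates.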